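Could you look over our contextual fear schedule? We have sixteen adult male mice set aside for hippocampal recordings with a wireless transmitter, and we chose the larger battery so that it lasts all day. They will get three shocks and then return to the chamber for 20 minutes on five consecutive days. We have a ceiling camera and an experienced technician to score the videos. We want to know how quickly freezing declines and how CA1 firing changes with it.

That battery could cost you the behavioral readout. A loaded mouse, even a full-grown male, may lean the transmitter on a wall or lower it to the floor. Your technician cannot reliably distinguish fear from rest in that position, and rest could flatten your extinction curve.

Start by weighing the complete assembly with its cement and connector. Fit the smallest battery that covers a session, mounted low and centrally.

Then hold back the main group until you have run a pilot, since the limited evidence supplies no weight cutoff. Record a few habituated, never-shocked mice from the side for 20 minutes, equipped and unequipped. Measure travel, stillness, and leaning. If the hardware causes leaning, or more stillness than daily fluctuation explains, lighten or counterbalance it and try again.

Once posture is normal, score freezing, checking that it is low before shock and higher afterward. List doubtful periods separately and see whether the decline survives both including and excluding them.

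If doubtful periods remain frequent, take freezing from identically trained mice without transmitters, and compare CA1 activity across sessions only.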